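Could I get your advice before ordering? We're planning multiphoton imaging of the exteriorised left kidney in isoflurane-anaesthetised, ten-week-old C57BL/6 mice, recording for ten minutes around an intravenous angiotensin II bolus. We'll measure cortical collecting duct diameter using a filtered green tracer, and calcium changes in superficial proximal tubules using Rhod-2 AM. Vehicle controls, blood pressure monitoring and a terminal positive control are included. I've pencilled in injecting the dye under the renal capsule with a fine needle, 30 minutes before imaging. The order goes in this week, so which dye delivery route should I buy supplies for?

The choice depends mostly on where the ester gets cleaved. Rhod-2 AM has to reach a cell intact, and mouse plasma is rich in esterase activity. Given intravenously, much of it would be hydrolysed or distributed elsewhere before reaching your field. Under the capsule, a small amount sits directly against the superficial tubules you want. Its shallow penetration costs little, because multiphoton imaging in kidney is shallow anyway.

I also considered whether the injection could distort your diameter measurement. A pocket of fluid can press on tubules, and a needle track can leak or injure cells. However, a small volume has thirty minutes to disperse, and the vehicle animals receive the same injection. The collecting ducts need no Rhod-2 loading, since the filtered tracer outlines their lumens.

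Then there is what the red signal represents. Rhod-2 is cationic and tends to collect in mitochondria, which proximal tubules have in abundance. Your trace may therefore lean towards mitochondrial calcium, and brief cytosolic spikes could appear blunted or delayed. That would matter for a specifically cytosolic claim, but it can still show a calcium change, and another delivery route would not remove the bias. Your terminal positive control will show whether the dye has room to brighten.

Finally, angiotensin II constricts renal vessels and can shift the tissue through the focal plane, which a single-wavelength dye can report as a change in intensity. Vehicle injections won't reproduce that movement. It is a risk with any route, though the green lumens give you landmarks for spotting it.

Buy the supplies for subcapsular injection, as you pencilled in: fine needles, a microlitre syringe, and DMSO with Pluronic for the dye. I'm fairly sure this is the best route for these superficial cells. Choose fields away from the puncture and any remaining bleb, and compare intensities only across frames where the same tubule profiles stay in focus.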